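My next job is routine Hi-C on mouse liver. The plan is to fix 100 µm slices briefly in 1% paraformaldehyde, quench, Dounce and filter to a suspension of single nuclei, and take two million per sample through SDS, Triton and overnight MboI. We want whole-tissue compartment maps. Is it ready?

Low input is the customary worry, but two million nuclei are ample for compartments. The thick slices give me pause, because an enzyme can leave substrate untouched when it lies deep in a dense mass. That may be why protein aggregated on beads yields fewer identifications after a cool trypsin digest than after a hot protocol. With intact liver sections, MboI cuts poorly above about 10 µm, probably for want of access.

But that requires tissue to be surrounding the nuclei when the enzyme arrives. Mine will already be single nuclei in suspension, each bathed in the reaction mix, so the original thickness is irrelevant.

The plan is ready. I'll keep the 100 µm slices, digest the nuclei overnight at 37°C, and continue to fill-in and ligation as written.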